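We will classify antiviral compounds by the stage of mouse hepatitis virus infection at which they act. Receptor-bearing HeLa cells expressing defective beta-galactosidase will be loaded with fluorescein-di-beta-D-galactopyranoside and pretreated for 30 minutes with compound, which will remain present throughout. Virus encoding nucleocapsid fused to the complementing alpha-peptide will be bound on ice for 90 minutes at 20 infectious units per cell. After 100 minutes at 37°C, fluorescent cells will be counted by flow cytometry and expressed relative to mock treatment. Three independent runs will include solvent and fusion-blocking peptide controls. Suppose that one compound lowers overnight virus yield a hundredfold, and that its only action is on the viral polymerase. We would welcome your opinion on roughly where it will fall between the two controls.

Let's imagine we wrongly labelled this compound a fusion blocker, although both controls behaved. The step they cannot see is where the alpha-peptide came from. The virus encodes it, so newly made nucleocapsid could add to the signal, and a polymerase inhibitor would remove that contribution. The fusion-blocking peptide removes both incoming and new protein, so it cannot distinguish them.

How much would that take? New protein would have to push a substantial share of cells over our fluorescence gate. At 20 infectious units per cell, with each virion carrying hundreds of nucleocapsid molecules or more, we already deliver plenty of tag. Meanwhile, infection starts only on warming. Within 100 minutes, the virus would have to enter, translate its replicase, establish replication compartments, transcribe subgenomic RNA and translate it, with time left for complementation and substrate cleavage. Appreciable nucleocapsid synthesis generally takes longer, so we expect little contribution. The hundredfold overnight effect reflects amplification that has barely begun at our readout.

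We should therefore find the compound at or close to the solvent control, roughly 90 to 100% of mock treatment and far from the fusion-blocking peptide. Together with the reduced yield, that correctly places its action after fusion.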